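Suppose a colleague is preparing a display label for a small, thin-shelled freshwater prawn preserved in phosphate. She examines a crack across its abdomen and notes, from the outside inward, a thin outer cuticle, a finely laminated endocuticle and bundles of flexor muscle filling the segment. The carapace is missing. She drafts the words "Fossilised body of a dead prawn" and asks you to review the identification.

Her identification is sound. The thing to ask of such a label is whether it rests on the laminated endocuticle alone. In phosphatised adults of at least one thin-shelled freshwater prawn, cast shells can show that same structure, so layering without other evidence would leave the specimen indeterminate.

Her notes, though, also record flexor muscle filling the segment, inside the cuticle and in its natural position. That is the animal's own flesh, which would not have stayed behind at a moult. Someone judging by lamination and someone judging by soft tissue would both call this fossil a carcass.

The missing carapace does not disturb that reading. Such a loss can support moulting in an otherwise articulated shell buried quickly in quiet water, but exposed corpses lose carapaces too, and it cannot outweigh an abdomen full of muscle.

There is no reason to delay the display for comparisons with other specimens. File a photograph of the muscle with the specimen record and approve the label as written.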